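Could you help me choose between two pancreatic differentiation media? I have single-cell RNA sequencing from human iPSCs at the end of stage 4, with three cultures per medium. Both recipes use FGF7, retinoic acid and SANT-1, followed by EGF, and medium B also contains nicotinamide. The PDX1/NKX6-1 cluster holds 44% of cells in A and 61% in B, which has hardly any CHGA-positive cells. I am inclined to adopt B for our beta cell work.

Declaring B the winner by cluster size could credit it with cells that barely respond to endocrine induction. Neither recipe inhibits BMP, so intestinal genes may be active within the cluster you call pancreatic. Searching for a separate gut cluster would miss them, and scarce CHGA offers no reassurance.

For each culture, select cells expressing both PDX1 and NKX6-1, and calculate the fraction that also express CDX2. Whole-sample CDX2 is misleading because productive cultures can carry it in NKX6-1-negative cells. Sequencing misses transcripts, so confirm by staining all three proteins together.

If overlap is substantial, try 50 ng/mL Noggin throughout stages 2–4, checking that CDX2 falls while progenitors remain plentiful. Support for this remedy is limited, so test it in your line. Put A, B and their Noggin versions through identical endocrine induction, reading NEUROD1 and NKX2.2 around day three.

Choose on final C-peptide+/NKX6.1+ yield. A cleaner cluster cannot settle the matter, since LDN193189 confined to stage 2 can also suppress CDX2 without improving endocrine differentiation.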